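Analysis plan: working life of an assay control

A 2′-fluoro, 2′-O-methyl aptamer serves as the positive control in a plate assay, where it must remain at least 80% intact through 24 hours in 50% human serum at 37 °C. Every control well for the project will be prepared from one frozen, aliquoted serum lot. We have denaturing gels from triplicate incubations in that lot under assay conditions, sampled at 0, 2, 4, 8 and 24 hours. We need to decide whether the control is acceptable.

Rejecting these data for using only one serum would mistake the purpose of the test. A single serum and a fixed cutoff mislead when the result must apply across people, whose nuclease activities can shift an aptamer's half-life more than tenfold. A drug candidate therefore needs several sera and a clinically validated aptamer tested in parallel.

This control will only encounter the lot already tested. Differences between sera cannot affect it, and the 24-hour requirement is the actual length of the assay. We will therefore use the ordinary analysis.

For each replicate, we will subtract background and divide the full-length signal by its time-zero value. We will report the mean fraction remaining at 24 hours with its confidence interval, accepting the control if the interval lies at or above 0.80. A borderline result will prompt further incubations. If more than half remains, the half-life will be stated as greater than 24 hours. We will also confirm target binding after incubation. Acceptance will cover this lot, and any replacement will be tested afresh.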